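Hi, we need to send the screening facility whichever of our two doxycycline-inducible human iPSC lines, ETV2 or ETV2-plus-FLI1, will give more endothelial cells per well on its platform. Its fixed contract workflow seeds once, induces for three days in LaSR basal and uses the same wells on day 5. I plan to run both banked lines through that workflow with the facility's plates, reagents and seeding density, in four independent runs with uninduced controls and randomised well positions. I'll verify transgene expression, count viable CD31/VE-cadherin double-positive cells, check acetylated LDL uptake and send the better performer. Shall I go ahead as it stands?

The quantity to be compared is the number of endothelial cells per well that each banked line delivers on day 5 of the facility's workflow. The two lines may differ in more than FLI1, including integration site, transgene dose, attachment after seeding and growth rate. Those differences would undermine a claim that FLI1 improves differentiation, but they travel with whichever line is shipped, so they are legitimately part of its performance. Likewise, one line might do better at another density or with longer induction, but the contract offers neither, and the test uses the facility's own plates, reagents and density.

Doxycycline can affect growth independently of the transgenes, and leaky expression could produce some endothelial cells in uninduced wells. Either could distort a fold change over control. However, the ranking rests on absolute counts in induced wells, under the same doxycycline exposure that the facility will use. Counting cells also avoids favouring a line that gives high purity in a nearly empty well.

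The remaining risks concern the measurement. ETV2 and FLI1 can drive endothelial markers directly, so staining might flatter incompletely converted cells, but acetylated LDL uptake adds a functional check, and viability gating excludes dying cells. Randomised positions prevent edge evaporation from systematically favouring one line, while four independent runs show whether an advantage recurs. A very small difference might remain unresolved, in which case little would be lost by sending either line.

None of these poses an appreciable risk of choosing the wrong line for this platform. The comparison should go ahead as it stands.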